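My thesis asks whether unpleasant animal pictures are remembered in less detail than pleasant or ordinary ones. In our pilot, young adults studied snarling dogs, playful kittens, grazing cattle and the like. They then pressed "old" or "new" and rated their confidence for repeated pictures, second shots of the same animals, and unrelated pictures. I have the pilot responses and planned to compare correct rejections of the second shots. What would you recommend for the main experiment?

Add a "similar" key before recruiting. A rejected second shot could mean "that dog faced the other way" or "I recall no such dog." Only the former shows memory for detail, and your confidence ratings won't tell you which occurred.

Read everyone the same script, reserving "old" for exact copies, "similar" for pictures resembling studied ones, and "new" for entirely fresh ones. Keep unrelated pictures in each emotional category.

Within each person and category, take the proportion of second shots called "similar" and subtract the proportion of unrelated pictures called "similar." Run your repeated-measures comparison on that difference. Score recognition separately as the "old" rate for repeats minus that for unrelated pictures.

Also report the "new" rate for second shots minus that for repeats, without calling it success. It can favor neutral pictures even when the similar-based score favors emotional ones.

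Finally, if a category's second shots attract few "similar" answers, see what replaced them. Extra "old" answers suggest confusion with the original, while extra "new" answers suggest it was never retrieved.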